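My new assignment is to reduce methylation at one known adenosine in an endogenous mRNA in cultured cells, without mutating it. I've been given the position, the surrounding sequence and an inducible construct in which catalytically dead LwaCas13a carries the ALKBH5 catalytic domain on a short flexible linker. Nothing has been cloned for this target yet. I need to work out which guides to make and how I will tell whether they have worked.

The decision that matters most is whether the spacer covers the base. I would naturally leave it unpaired for ALKBH5, which prefers single strands, yet this particular fusion works with overlapping guides and can be ineffective only 3 nt off. How it gets at a covered base is unknown. I mustn't borrow spacing from another Cas13 editor, because reach belongs to the construct.

With the adenosine as zero, my first spacer will be the reverse complement of −14 through +13, provided that 28-mer is unique. I'll make two more that also span zero. As the boundary has hardly been tested across sites, one adjacent guide goes in as a likely negative.

After roughly a day of induction, I'll read the site by SELECT, a qPCR assay in which m6A hinders elongation and ligation. I'll calculate 2^(−ΔΔCt) against an unmethylated position in the same transcript and against uninduced cells. The guide yielding the most product wins, though some methylation will remain. A non-targeting guide and the inactive H204A fusion will show whether the change needs both targeting and catalysis.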